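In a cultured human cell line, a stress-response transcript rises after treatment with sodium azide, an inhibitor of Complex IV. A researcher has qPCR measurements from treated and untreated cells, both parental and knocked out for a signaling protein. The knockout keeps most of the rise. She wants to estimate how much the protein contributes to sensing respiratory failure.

The measured rise pools every route the compound activates. Suppose blockade contributes R, another route contributes S, and they add linearly. A knockout that eliminates R retains S/(R + S) of the response, which approaches one when S dominates, even though the protein is indispensable for R.

She must therefore shrink S and detect it separately. Selective inhibitors, such as antimycin A and rotenone, should shrink S and reveal low retention. Removing Complex IV eliminates azide's R, so any rise above those cells' untreated baseline reveals S. Only these controls can establish whether azide has such a route here.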